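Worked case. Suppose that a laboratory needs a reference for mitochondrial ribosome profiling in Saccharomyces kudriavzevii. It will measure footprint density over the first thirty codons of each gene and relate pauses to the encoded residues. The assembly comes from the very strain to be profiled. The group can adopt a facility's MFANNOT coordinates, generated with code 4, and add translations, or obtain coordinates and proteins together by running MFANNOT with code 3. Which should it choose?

Poor mapping of short footprints to a divergent reference is the customary worry, but it does not arise when reference and sample are the same strain.

The more consequential feature is that every measurement is counted from a predicted origin. When the instruction for interpreting a sequence also determines where that origin may lie, a biologically accurate instruction can displace it. All positions measured from it then inherit the displacement.

Code 3 describes translation in Saccharomyces, including methionine at AUA. It is a particular behavior of MFANNOT that this also makes AUA an acceptable start, despite the lack of established AUA initiation in yeast mitochondria. Because the flanks are AT-rich, many genes acquire an upstream extension. Part or all of their first thirty codons would really be untranslated leader. Sparse footprints there could be read as rapid early elongation, and ribosomes at the true start as an internal pause.

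The group should therefore adopt the facility's coordinates. Code 4 avoids the false AUA starts that code 3 introduces, and shares its stop codons, so it causes no premature termination. The exons should then be extracted, joined and translated with code 3. Any proteins supplied by the facility should be discarded, since they would assign CUN pauses to leucine instead of threonine, and AUA pauses to isoleucine instead of methionine. Finally, the group should verify that codon one of each core gene is AUG and matches the conserved start in curated homologs.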